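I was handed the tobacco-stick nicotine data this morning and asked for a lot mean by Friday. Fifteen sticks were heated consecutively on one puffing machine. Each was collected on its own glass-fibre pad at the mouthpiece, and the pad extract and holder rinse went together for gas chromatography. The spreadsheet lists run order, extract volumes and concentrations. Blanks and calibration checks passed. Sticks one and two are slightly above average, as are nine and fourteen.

A rushed answer built on just the first three sticks would waste twelve valid measurements and give a less precise mean. I did consider that cut, so I should write down why it does not belong here.

Favouring early sticks makes sense when heated-tobacco aerosol passes through shared tubing and a filter to an online analyser. Accumulating condensate can then hold nicotine back, so later peaks shrink and trail the volatile gases. There I would trust the first sticks after cleaning.

These sticks each had their own pad right at the mouthpiece, and the holder rinse was included. What deposited was what got analysed, and no shared sampling line lay upstream to collect nicotine. Slightly high values scattered through the sequence give me no reason to exclude anything.

I will therefore do the ordinary calculation. Each yield is concentration multiplied by total extract volume, with any blank and dilution corrections. After the routine look at a run-order plot, I will report the mean, standard deviation and puffing conditions for all fifteen.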